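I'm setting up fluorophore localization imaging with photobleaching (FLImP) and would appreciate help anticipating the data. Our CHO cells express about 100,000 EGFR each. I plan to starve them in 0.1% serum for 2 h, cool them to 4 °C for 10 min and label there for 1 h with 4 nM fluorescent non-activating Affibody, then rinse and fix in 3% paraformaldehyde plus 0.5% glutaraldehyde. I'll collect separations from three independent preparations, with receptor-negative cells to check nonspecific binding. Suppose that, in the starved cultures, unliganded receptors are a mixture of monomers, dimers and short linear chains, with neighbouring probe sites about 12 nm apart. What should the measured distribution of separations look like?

Let's draw what FLImP sees. When one dye in a spot bleaches, the image shifts, and we recover the distance between dyes. A monomer gives no separation, a doubly labelled dimer gives 12 nm, and a straight chain gives multiples of 12. A tetramer, for example, has three pairs at 12 nm, two at 24 and one at 36. With partial labelling, we sample those pairs, including ones that skip unlabelled receptors.

What would we see with no oligomers at all? Unrelated receptors or stuck probes can still share a spot. We have roughly 50 to 100 receptors per square micrometre, only some labelled, so this will happen, and crowded spots will be rejected. But random pairs give a smooth background rising with distance. Of those within about 250 nm, only roughly 3% fall below 40 nm, and they cannot create a 12 nm repeat. Our receptor-negative cells will show the contribution from sticking.

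Could the cold hour change the assemblies? Chilling does depolymerize microtubules and alter lipid packing, so it might shift their proportions. However, the spacing comes from protein contacts, and to erase the pattern the cold would have to dismantle or rearrange most chains. We have no particular reason to expect that, and chilling usefully suppresses internalization while the non-activating probe binds.

We should therefore expect the strongest peak near 12 nm, a smaller one near 24 nm, and progressively weaker ones near 36 and perhaps 48 nm, over a low background. Localization errors of several nanometres may merge these into shoulders, and bent chains will broaden and shorten the longer distances. There will be no monomer peak, and peak areas will count labelled pairs, so the 12 nm peak includes chain neighbours as well as dimers.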